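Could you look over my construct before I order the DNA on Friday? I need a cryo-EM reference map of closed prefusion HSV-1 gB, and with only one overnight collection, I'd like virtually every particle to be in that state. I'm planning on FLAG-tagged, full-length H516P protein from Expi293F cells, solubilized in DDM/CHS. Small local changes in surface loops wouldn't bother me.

The H516P in your order will cost you the closed state. In full-length gB in detergent, this central-helix proline traps an open, primed trimer, as does N511P. Restore histidine 516 and add neither proline.

Wild type is already at least about three-quarters closed and is best for native detail. Since you need uniformity, add the S392C/A527C disulfide. It leaves no detectable open or postfusion particles, at the price of a local distortion in the residue 392 loop, which you can accept. Keep your tag, cells and detergent, and order S392C/A527C on Friday.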